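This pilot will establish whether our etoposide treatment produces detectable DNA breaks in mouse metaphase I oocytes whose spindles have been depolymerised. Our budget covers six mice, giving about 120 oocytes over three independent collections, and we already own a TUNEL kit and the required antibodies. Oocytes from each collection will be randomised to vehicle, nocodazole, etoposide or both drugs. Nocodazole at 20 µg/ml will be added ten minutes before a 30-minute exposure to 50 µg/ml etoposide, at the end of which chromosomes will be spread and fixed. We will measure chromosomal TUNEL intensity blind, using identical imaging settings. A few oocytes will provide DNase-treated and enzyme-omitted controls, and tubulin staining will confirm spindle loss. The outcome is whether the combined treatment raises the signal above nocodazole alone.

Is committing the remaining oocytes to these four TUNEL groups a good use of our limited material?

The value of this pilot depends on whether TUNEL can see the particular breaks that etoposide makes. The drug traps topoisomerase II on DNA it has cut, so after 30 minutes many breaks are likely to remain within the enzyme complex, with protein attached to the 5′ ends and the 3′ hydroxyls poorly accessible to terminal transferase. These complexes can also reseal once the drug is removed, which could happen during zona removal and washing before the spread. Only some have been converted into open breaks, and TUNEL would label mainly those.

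Would that incomplete labelling undermine the question being asked? It would if the applicants wanted an absolute count of breaks, or meant to read a falling signal as repair after hours of recovery, when changes in chromosome structure might also alter the enzyme's access. Here they fix straight after a strong exposure, about 85 µM, and ask only whether the signal rises. Labelling a fraction of the breaks can answer that, and detectability is what the pilot exists to establish.

The comparison is also well protected. Nocodazole is present on both sides, while the vehicle and etoposide groups show whether a flat result is peculiar to spindle loss. The DNase and enzyme omission controls check the labelling, and tubulin staining confirms that the spindle has gone. Roughly nine oocytes per group in each of three collections should reveal a substantial, repeatable increase.

I recommend committing the oocytes to the four TUNEL groups as planned. To limit resealing, I would keep each group's drugs in the handling solutions until spreading.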